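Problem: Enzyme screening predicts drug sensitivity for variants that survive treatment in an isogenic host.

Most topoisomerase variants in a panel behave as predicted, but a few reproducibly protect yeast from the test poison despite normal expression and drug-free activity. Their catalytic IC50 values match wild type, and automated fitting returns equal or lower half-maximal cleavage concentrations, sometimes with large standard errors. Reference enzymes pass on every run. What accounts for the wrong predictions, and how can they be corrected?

Most likely these variants form fewer drug-stabilised cleavage complexes, and the screen is scoring the wrong quantity. A poison kills according to how many complexes it traps and how long they last. Catalytic IC50 measures something else, while cleavage EC50 only gives the concentration at which an enzyme reaches half of its own maximum. A variant that plateaus at a tenth of wild-type cleavage can therefore return an equal or lower EC50. Shallow, nearly flat curves also explain the large errors, and the reference enzymes pass because their signals are strong.

The quickest check needs no new experiments. Replot the existing gels as the fraction of DNA cleaved, without scaling each curve to its own maximum, and overlay same-run wild type. Low plateaus in the protective variants would support this explanation. Confirm with matched enzyme amounts in the linear range and a second preparation, since a partly inactive batch also lowers the plateau.

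Then report baseline, maximum cleavage and EC50 separately, and base predictions on drug-induced cleavage relative to wild type at one or two fixed, soluble concentrations. Have the software withhold an EC50 when the response is within about three standard deviations of baseline or never levels off. Set the resistance threshold against the yeast results, test it on variants not used to set it, and add a weakly cleaving variant to the controls.

If a variant's cleavage is truly normal, the next candidate is a shorter-lived complex that reseals before a replication fork arrives. Form complexes, trigger reversal with salt or dilution, and sample from about 15 seconds to 10 minutes. Faster decay means that persistence belongs in the score too.

Should both match wild type, measure trapped complexes in the yeast by ICE or RADAR assay, and check nuclear localisation. Retransforming a sequenced plasmid into fresh host will exclude acquired host resistance. For any variant still discordant, let the yeast survival result determine its classification.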